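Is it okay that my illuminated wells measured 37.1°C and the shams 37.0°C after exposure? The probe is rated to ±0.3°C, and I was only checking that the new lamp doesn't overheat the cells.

Yes, that's fine. A difference of 0.1°C is well within your probe's rated accuracy, and both readings are at normal culture temperature. They give no sign that the new lamp overheats the cells, so you can go ahead with your experiments.

If you used the same probe for both groups, the comparison is probably better than the ±0.3°C rating suggests, because any fixed calibration offset affects both readings equally. Even with the errors falling in the worst possible directions, the difference would be under a degree, and the illuminated wells would be no warmer than 37.4°C.

This assumes that you measured in the medium promptly after exposure, since small volumes lose heat within minutes. If the plate sat for a while first, take one reading in a central well just as your next full exposure ends. A spare plate with the usual volume of medium will do. Otherwise, there is no need to repeat it.

Record the readings along with the lamp setting, distance, exposure time and well volume, and recheck if you raise the power, lengthen the exposure or move the lamp closer. For your methods, you could write, "Medium temperature after exposure was 37.1°C in illuminated wells and 37.0°C in sham wells (probe accuracy ±0.3°C)."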